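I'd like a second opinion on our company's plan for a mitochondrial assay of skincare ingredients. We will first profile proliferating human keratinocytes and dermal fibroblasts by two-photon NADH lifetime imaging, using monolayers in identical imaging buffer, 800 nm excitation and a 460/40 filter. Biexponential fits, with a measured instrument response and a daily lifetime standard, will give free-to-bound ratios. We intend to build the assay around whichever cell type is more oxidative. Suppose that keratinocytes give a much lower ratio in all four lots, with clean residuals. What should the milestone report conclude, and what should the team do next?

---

Where do the photons in this measurement come from? The fit treats them all as free or bound NADH. But NADH is excited weakly at 800 nm, so anything else emitting near 460 nm gains a larger share.

Could the instrument or buffer create the difference? I doubt it. The buffer is shared, the response is measured and the standard is run daily. Flavins emit mostly beyond this filter. Collagen second harmonic light falls at 400 nm and is blocked. Carried-over melanin would add a fast decay, which should raise the keratinocyte ratio.

What else does only one cell type contain? Keratin. Even proliferating keratinocytes are rich in it, while fibroblasts use vimentin. Keratin can fluoresce in this window with a nanosecond decay. Where would the fit put those photons? Mostly in the slow component, labelled as bound NADH. That would lower the ratio without any change in respiration.

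Would four lots and clean residuals expose this? No. Every lot contains keratin, and two exponentials can absorb an overlapping third. I think keratin is likely to contribute, though I cannot say how much of the gap it explains. It would also dilute responses to ingredients, so the team could end up choosing the less sensitive cell.

The report should conclude that keratinocytes have a reproducibly lower apparent ratio, and that the more oxidative cell type is not yet established. Next, I would measure oxygen consumption and lactate release in the same lots, and rank the cells on that balance. Before committing to imaging, I would repeat it near 740 nm, where NADH is brighter, with rotenone and FCCP to confirm that the chosen cells give a useful response range.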